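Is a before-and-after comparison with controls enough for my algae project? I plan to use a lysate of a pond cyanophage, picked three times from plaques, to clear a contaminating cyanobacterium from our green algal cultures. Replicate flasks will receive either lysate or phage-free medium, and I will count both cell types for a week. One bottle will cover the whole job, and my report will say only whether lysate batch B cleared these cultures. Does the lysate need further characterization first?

No, your design supports the statement you intend to make.

Extra characterization matters when someone assigns an effect to one particular phage. A stock can retain two dissimilar genomes after repeated plaque picking, even with gradient banding and uniform electron micrographs. This is known from just one cyanophage stock, and nobody knows how common it is. Anyone naming your phage or linking its genome to a host range would need to assemble all clean reads de novo and count the genomes first.

You are crediting the effect to batch B and using that same bottle throughout. Whether it contains one phage or two, the comparison measures what the bottle does to your cultures. Finding another genome would leave your conclusion unchanged, so sequencing and genome-specific PCR are unnecessary for this job.

Mix the bottle, give the treated flasks equal volumes, and keep them under the same conditions as the controls. Compare the cyanobacterial counts, confirm that the algae keep growing, and report the outcome for batch B as planned.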